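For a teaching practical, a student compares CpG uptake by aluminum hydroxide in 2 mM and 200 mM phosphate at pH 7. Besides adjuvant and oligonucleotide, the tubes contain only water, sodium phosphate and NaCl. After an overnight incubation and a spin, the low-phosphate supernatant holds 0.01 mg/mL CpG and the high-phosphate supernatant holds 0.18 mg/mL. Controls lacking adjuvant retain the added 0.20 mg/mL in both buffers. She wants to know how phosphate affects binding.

These readings arise because centrifugation carries adsorbed CpG into the pellet and leaves dissolved CpG above it.

**1. When would missing CpG give a false measure of binding?**

It misleads when something else removes CpG. LDAO at 0.05% can do so, seemingly by invisible precipitation, even in neutral saline and in controls without aluminum. Partial uptake by a negative adjuvant would then be suspect. Reports of this effect conflict, so anyone using LDAO should test aluminum-free recovery in its presence and absence.

**2. Does that concern apply to her tubes?**

It does not, because they contain no detergent. Both controls also retain everything added. She can interpret the difference as adsorption in the normal way.

**3. What should she calculate and conclude?**

She should use bound fraction = 1 − supernatant/control. Low phosphate gives 1 − 0.01/0.20, or 95%, and high phosphate gives 1 − 0.18/0.20, or 10%. She should report both with replicate uncertainty. Phosphate reduces binding because it competes for surface sites and, at 200 mM, makes the adjuvant negative.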